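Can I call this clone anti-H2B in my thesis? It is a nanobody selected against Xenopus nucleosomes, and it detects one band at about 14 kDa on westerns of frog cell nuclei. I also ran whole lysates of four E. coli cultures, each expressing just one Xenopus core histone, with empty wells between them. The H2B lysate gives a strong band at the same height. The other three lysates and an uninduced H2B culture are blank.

Yes, you can. A clean histone band is ambiguous when partners share the lane, because H2A and H2B may reassemble on the membrane and bind a nanobody that recognizes neither separately. Had you only the nuclear sample, I would suggest comparing paired and single histones. However, E. coli has no core histones of its own, so your positive lysate contains H2B without any H2A. That shows H2B is sufficient, and the uninduced control argues against a bacterial protein. Present the blot with its loading stain and describe the clone as recognizing H2B on westerns.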